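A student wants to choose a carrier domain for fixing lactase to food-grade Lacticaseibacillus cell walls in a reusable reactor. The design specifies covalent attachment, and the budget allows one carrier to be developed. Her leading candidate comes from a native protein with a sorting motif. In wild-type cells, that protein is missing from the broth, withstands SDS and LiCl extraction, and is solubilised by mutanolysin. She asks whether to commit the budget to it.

**1. Do these results show that the carrier meets the specification?**

They do not, because they establish only tight wall association. A protein that sortase never processed can remain caught in the wall through both washes and be freed by digestion. There is no reliable estimate of how often this happens, so she must check her candidate.

**2. Which experiment should come before the spending decision?**

She should compare the wild type with a motif mutant or a derivative lacking all sortases. She should blot broth and separate buffer, SDS, LiCl and mutanolysin extracts from equal amounts of cells. A target deletion verifies the band, and a known non-covalent binder verifies the washes.

**3. How should the outcome guide her choice?**

Redistribution into the mutant's broth or washes, even if incomplete, supports anchoring through the sorting pathway and justifies developing the carrier. Identical profiles are inconclusive, so she should first test whether it remains on purified walls after boiling in SDS. To demonstrate the bond in the finished lactase fusion, she needs chemical identification of the peptidoglycan-linked peptide.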